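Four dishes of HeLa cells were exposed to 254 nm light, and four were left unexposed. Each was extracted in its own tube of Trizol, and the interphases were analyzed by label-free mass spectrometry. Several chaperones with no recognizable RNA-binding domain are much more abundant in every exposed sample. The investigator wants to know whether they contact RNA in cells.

A chaperone reaches the interphase either crosslinked to RNA (B) or free (F). The irradiated intensity is CL = B + F₁, and the control is nCL = F₀. Their difference equals B only if F₁ = F₀. But crosslinked complexes bring extra free protein with them, so F₁ exceeds F₀. Even with B = 0, every replicate can show enrichment.

To make the free terms equal, label cells by SILAC, irradiate one population, and mix equal amounts before extraction. Free protein from both now shares one interphase, giving CL = B + F and nCL = F.

Bound protein is therefore CL − nCL, and total free protein is 2 × nCL. The bound-to-free ratio follows:

S/N = (CL − nCL)/(2 × nCL).

Threefold enrichment gives S/N = 1, meaning that half the recovered protein is bound. Distrust lower values and low-abundance hits.

Finally, attached RNA slows a protein on SDS-PAGE. Immunoblot equal aliquots with and without RNase, before any protease digestion. Claim binding only if RNase strengthens the band at the normal mass. Otherwise, the chaperone remains a UV-enriched candidate.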